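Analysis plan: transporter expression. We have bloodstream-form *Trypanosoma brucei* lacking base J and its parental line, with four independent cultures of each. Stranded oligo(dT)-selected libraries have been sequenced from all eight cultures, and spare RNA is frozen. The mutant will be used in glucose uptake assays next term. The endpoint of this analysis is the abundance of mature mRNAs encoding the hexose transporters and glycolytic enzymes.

We will count sense reads per gene, pooling nearly identical copies, and run a standard differential expression analysis on the existing libraries. A second, rRNA-depleted set would be needed if we were judging termination from antisense RNA, because poly(A) selection reveals the local peaks of J loss while depletion reveals the broad rise of H4v loss. Our endpoint, however, is mature mRNA, which is polyadenylated and well captured by oligo(dT). No further libraries are required, and we will report the results as changes in steady-state mRNA.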